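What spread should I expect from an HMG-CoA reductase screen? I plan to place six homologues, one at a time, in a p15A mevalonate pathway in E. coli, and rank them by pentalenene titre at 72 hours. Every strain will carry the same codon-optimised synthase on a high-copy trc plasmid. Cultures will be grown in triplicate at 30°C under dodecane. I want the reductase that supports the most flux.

People will warn you that pentalenene is volatile, but the dodecane takes care of that. The harder issue is that you are judging an early step through a later one. A readout like this follows supply only while the reporting step has capacity to spare. Once it is full, better suppliers merely enlarge the pool of intermediate, and if that pool inhibits the supply route, their advantage shrinks further.

Your reporter is the synthase, which can be limiting under trc despite optimised codons and many gene copies. Surplus FPP inhibits mevalonate kinase, probably tightening the limit. I'd expect very poor reductases to stand out, but suspect that the good ones will bunch together. You could call them equivalent and discard the best.

Give the reporter more capacity before screening. Express the synthase alone from T7 on a ColE1-type plasmid in a DE3 lysogen, such as DH1(DE3), and keep the p15A pathway under a moderate promoter like lacUV5. For pentalenene, this roughly triples titre, though it doesn't guarantee enough headroom for every reductase.

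Pilot two or three homologues with both synthase promoters in that host, measuring soluble synthase and FPP if you can. More enzyme, less FPP and higher titre would indicate that trc was capping the readout. In that case, run all six with T7.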